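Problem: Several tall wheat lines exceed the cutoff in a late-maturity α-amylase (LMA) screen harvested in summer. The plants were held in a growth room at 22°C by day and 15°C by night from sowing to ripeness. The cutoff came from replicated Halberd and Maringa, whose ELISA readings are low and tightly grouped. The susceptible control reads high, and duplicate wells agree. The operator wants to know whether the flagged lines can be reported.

Diagnosis: The cutoff is sound. Halberd and Maringa become doubtful negatives when warm growth is followed by a cool shock. Their resistance comes from LMA-1 alleles on chromosome 7B, and they can express the enzyme after that sequence, lifting the cutoff until susceptible lines pass. Such screens need negatives that stay low after shock, such as Hartog and Janz, verified each time. That effect varies between laboratories, so compare shocked and unshocked standards if you ever adopt a shock protocol.

These plants, however, spent their whole lives under one cool regime. They had neither a warm phase nor a shock, and the harvest month does not change that. Tall resistant standards are suitable negatives under these conditions, and susceptible tall wheats can express LMA unaided.

Action: Keep Halberd and Maringa as the negatives and apply your usual validated rule, such as their mean log optical density plus three standard deviations. Report the lines above it as LMA positive, and state the growing temperatures. No additional controls or repeat run are needed.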